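Read a basement membrane protocol quickly and you'll decide that collagen IV must nearly vanish from the mass spectrum, since the sample is dissolved with collagenase, whose fragments ordinary searches miss. Yet it remains among the strongest signals, probably because its ends resist the enzyme and are readily detected.

You might likewise expect the detergent Empigen to strip away any protein that isn't gripping RNA directly. But the exon junction complex locks shut around RNA, so even an indirectly attached subunit still pulls RNA down. In both cases, damage to the whole tells you little about the part you measure.

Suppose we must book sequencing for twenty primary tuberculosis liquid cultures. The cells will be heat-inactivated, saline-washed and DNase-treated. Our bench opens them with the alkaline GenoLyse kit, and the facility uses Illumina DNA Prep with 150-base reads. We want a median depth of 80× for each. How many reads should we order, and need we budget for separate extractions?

Again, a harsh step comes before a measurement, and that invites us to underrate what is left. Alkali is our collagenase, and the double-stranded DNA needed for tagmentation is our collagen signal. Assume it's gone, and we budget for unnecessary CTAB extractions taking over eight hours. We can't point to a resistant domain or a clamp here, though, so compatibility must be tested reagent by reagent.

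Purified GenoLyse extracts can sequence about as well as CTAB extracts, for reasons nobody has established. Xpert sample buffer extracts fail even when the yield looks high. So lyse for ten minutes at 95°C, ethanol-precipitate the cleared supernatant, and clean with an equal volume of AMPure XP beads. Screen with a roughly 600 bp mycobacterial PCR, which flags the Xpert failure. At about 22× per million reads, pencil in four million per culture, or eighty million altogether. The evidence is thin, so pilot a few individual cultures before confirming the order.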